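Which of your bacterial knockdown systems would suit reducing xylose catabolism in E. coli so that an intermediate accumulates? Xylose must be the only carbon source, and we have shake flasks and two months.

I'd use inducible dCas9 CRISPRi, because partial repression leaves enough flux for growth on xylose. Target the enzyme consuming your intermediate, such as xylB for xylulose.

1. Spend three weeks building three or four guides against the nontemplate strand, including mismatched, weaker versions, plus a nontargeting control.
2. Spend two weeks screening in M9 with 4 g/L xylose, using 0 to 100 ng/mL anhydrotetracycline with tet-controlled dCas9. Avoid arabinose induction, which adds carbon and represses xylose use.
3. Use the remainder to optimise induction time and replicate. Compare induction at inoculation and in early exponential growth, with at least three doublings left to dilute existing enzyme. Waiting may yield more, possibly because inducing during lag favours weakly repressed cells. Measure the intermediate by HPLC or LC-MS. Extract the cells if it is phosphorylated, since it will mostly stay inside.

Synthetic small RNAs are a good fallback if dCas9 proves toxic or silences downstream genes you need.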